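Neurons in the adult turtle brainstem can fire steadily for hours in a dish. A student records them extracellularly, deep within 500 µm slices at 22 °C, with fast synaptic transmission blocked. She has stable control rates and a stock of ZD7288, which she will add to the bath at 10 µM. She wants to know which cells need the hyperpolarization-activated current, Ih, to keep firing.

A neuron responds to the current it has left: I(t) = I(baseline) × [1 − B(t)], where B is fractional block. Continued firing therefore argues against Ih dependence only when B approaches one.

The bath exchanges quickly, but B rises slowly, probably partly because the drug must penetrate tissue. In similarly thick, cool adult spinal slices, nearly complete block can take 70–90 minutes. A reading at 15 minutes can thus make a dependent cell look resistant. Steady firing cannot establish completion, since cells may fire through partial block.

It follows that the current itself must set the exposure. Voltage-clamp a few neurons at matching depth, temperature and flow. Step from −60 to −130 mV for 1.5 seconds, taking steady-state minus instantaneous current as I. Repeat during drug application, plot B(t) = 1 − I(t)/I(baseline), and choose a time when it flattens near one.

Until then, apply ZD7288 for 90 minutes and count spikes in the last five, with equally long vehicle controls. That timing has thin support and needs checking in turtle tissue.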